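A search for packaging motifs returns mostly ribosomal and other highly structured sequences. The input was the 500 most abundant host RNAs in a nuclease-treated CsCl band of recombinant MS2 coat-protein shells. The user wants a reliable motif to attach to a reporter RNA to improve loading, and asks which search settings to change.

Rebuild the input list first. Cellular RNA can reach that band and resist nuclease without being packaged, so your motifs may describe purification survivors. Process equal numbers of cells lacking coat protein identically, ideally in triplicate, and sequence the same gradient position even when no band shows. Test shell counts against these controls with edgeR, starting at eightfold enrichment and adjusted p below 0.01. Search only the transcripts that pass, using similarly expressed, unenriched transcripts for comparison. If few pass, the data may not support any motif.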